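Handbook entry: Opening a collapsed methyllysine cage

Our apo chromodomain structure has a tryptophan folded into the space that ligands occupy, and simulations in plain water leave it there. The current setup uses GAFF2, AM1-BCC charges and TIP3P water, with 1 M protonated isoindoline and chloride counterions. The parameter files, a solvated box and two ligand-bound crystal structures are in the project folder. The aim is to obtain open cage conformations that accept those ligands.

Open conformations appear in these trajectories when free probes reach the cage and hold its side chains apart. Near 1 M, protonated isoindoline can π-stack despite its charge, probably helped by counterion screening. Stacking depletes the free probes, so the cage may open too rarely.

1. **Run an uncorrected pilot.** Calculate the ring-centre radial distribution function and cluster sizes. A strong peak at 3.5–6 Å with lasting stacks signals aggregation. If the probes already mix, go to step 6.
2. **Hold an uncharged dummy atom at each aromatic ring centre.** This puts the correction where stacking occurs.
3. **Make the dummies repel each other.** Use U(r) = ε[(Rmin/r)^12 − 2(Rmin/r)^6], with Rmin = 12 Å and ε = 0.0001 kcal/mol. Enter 6 Å in Amber parameter files, which take Rmin/2. The penalty is about 53 kcal/mol at 4 Å but only 0.4 at 6 Å.
4. **Zero the dummy's Lennard-Jones terms with all other atom types.** ParmEd's changeLJPair does this. Otherwise, the dummy also repels water and the cage.
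5. **Repeat the mixing check.** The stacking peak should vanish and the curve should settle near one. The evidence for these parameters is limited to short runs with one probe and force field.
6. **Run ten 20 ns replicas.** Drop the first 10 ns of each to allow mixing. Run pyrimidine separately, because neutral and ligand-like probes can reveal different states.
7. **Cluster on cage side-chain RMSD.** Closed states usually dominate, so examine minor clusters by pocket volume, cross-cage distance and eye.
8. **Dock both known ligands.** An RMSD below 2 Å supports using that conformation.

Leave the dummy out when studying self-association, and remember that it can stop several probes from sharing a pocket.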